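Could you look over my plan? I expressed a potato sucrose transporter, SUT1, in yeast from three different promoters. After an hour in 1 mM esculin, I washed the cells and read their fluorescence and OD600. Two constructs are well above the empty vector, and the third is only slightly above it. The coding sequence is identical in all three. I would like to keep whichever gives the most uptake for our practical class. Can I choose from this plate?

The usual approach is to compare strains at 1 mM esculin, and its flaw is that a functional low-affinity transporter, such as potato SUT4, can sit at empty-vector background there. Such a protein calls for more substrate, starting at 8 mM at pH 5, and a sucrose competition check.

Your protein, however, is SUT1, a high-affinity transporter with a sucrose Km near 1 mM. Changing its promoter changes how much is made and leaves its affinity alone. The standard concentration suits all three constructs, so use the plate you have.

1. Divide each well's fluorescence by its OD600 to allow for differences in cell density.
2. Subtract the mean normalized value of the empty-vector wells.
3. Rank the constructs, taking the spread between independent cultures into account, and keep the strongest.

You can read the third construct as giving little uptake. Results with this assay vary between laboratories, so run your chosen strain beside the empty vector once with the classroom buffers and reader before the practical.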